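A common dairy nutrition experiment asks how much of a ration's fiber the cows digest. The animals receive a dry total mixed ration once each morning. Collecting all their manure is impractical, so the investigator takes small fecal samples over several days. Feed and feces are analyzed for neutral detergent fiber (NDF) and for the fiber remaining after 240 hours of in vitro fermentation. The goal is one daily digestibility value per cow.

Let I and F be daily dry matter intake and fecal output. The fermentation residue, uNDF240h, is treated as indigestible, so I × diet marker = F × fecal marker. Substituting for F/I in the fiber balance gives, on a dry matter basis:

Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)]

This balance describes a whole day, whereas a grab sample describes a moment. Digesta probably moves unevenly with meals and rumination, and fecal marker swings proportionally more than fecal NDF. Calculated digestibility therefore follows the marker, tending to be lowest 0–4 hours after feeding and near its peak at about 12 hours. Repeating one collection time preserves the error, roughly one to three percentage points.

It follows that you should sample where the curve approaches its mean, about 8 hours after feeding, or average a high and a low by sampling at 12 and 24 hours. Repeat for three days.

Evidence for these times is limited, so check them against round-the-clock composites from several cows.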